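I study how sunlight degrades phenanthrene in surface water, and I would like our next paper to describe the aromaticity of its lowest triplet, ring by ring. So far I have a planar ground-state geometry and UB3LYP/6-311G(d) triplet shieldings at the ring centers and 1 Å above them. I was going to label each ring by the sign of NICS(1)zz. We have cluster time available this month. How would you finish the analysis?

Base your labels on full π-space CASSCF-GIAO. Phenanthrene needs fourteen electrons in fourteen orbitals, which is feasible in Dalton with your basis. Optimize the wavefunction for T1 at your existing geometry, and identify the state from its symmetry and main configurations. Take −σzz at the raised probes. Distinctly negative rings are aromatic and distinctly positive ones antiaromatic, while a few ppm either way means nonaromatic. In that last case, isotropic NICS(0) and NICS(1) should be near zero too.

The UB3LYP sign alone is unsafe because, for small acene triplets, it overshoots CASSCF by around 10 to 30 ppm in the positive direction. That can create apparent antiaromaticity in a ring that has none, even in a nearly pure spin state. Phenanthrene is angular, and the size of the effect there is not well established, so compare your two sets directly instead of applying an offset.

Should the cluster time fall through, rerun your input with UHF, which generally errs toward aromaticity. Trust shared labels, and present modest values that straddle zero as probably nonaromatic, listing both.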